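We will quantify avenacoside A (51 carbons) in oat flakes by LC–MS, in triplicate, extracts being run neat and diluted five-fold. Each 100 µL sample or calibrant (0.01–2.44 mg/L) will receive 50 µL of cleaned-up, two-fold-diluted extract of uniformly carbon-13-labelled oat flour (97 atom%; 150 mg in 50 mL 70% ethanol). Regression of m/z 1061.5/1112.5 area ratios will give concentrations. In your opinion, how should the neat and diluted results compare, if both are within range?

With 51 carbons at 97 atom% enrichment, only about 21% of the internal standard molecules are fully labelled (0.97 to the power of 51). The species with one carbon-12 atom is more abundant, at roughly 33%, so the monitored ion captures only a minority of the labelled avenacoside A.

That costs some signal but does not bias the result. Every sample and calibrant receives the same volume of the same labelled extract, so the monitored fraction is constant and is absorbed into the calibration slope. The absolute concentration of the standard need not be known. The 51-unit separation also makes overlap between the native and labelled isotope clusters negligible. The fully labelled ion lies nearer m/z 1112.7, which a unit-resolution window at 1112.5 includes, although a narrow high-resolution window should be centred on the exact mass.

The neat extract may suppress ionisation more than the diluted one, but the labelled compound co-elutes with the analyte and is suppressed to the same degree, leaving the ratio intact. Because the standard is added after dilution, its amount is the same in both vials.

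The diluted extract should therefore give about one-fifth of the neat concentration, and the two should agree within replicate precision after multiplying by five. No further correction is needed for the 50 µL addition, since the calibrants share it. Both should yield the same avenacoside A content for the flakes.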